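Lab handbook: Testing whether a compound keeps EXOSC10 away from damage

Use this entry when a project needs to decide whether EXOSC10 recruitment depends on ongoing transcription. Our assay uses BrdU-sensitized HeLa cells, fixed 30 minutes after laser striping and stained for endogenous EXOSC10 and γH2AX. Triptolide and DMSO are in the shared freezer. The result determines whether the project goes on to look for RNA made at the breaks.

Comparing inhibitor with DMSO alone can conceal an effect, because control cells retain EXOSC10 in nucleoli and show barely visible stripes.

1. Give both groups 40 nM actinomycin D one hour before irradiation, to release nucleolar EXOSC10.
2. Keep to that dose, which mainly inhibits polymerase I. Inhibiting polymerase II would impair control recruitment too.
3. Add 10 µM triptolide or DMSO for the last 30 minutes, to test transcription dependence.
4. Confirm equivalent release before comparing the percentages of EXOSC10-positive γH2AX stripes, since unequal release changes visibility.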